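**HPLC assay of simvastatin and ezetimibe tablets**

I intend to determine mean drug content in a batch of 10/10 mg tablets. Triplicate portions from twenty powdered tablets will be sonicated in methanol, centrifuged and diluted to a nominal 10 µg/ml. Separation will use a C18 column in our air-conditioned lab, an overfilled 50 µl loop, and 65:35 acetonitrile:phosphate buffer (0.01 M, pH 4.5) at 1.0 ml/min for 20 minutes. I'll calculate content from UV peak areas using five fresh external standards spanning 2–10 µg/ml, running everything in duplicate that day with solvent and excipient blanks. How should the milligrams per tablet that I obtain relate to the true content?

External-standard HPLC assumes that the drugs dissolve completely, remain stable and give resolved peaks with the same response in samples and standards. These tablets fit those assumptions. Both drugs dissolve readily in methanol, the usual excipients are removed or revealed by the blank, and the much more hydrophobic simvastatin should elute well after ezetimibe.

Simvastatin's lactone can open, but this is slow in fresh methanolic solutions and near its minimum around pH 4.5, so same-day losses should be small. Phosphate buffers poorly at that pH, which matters little because both drugs are neutral there.

Variation in injection, flow or detector response would need to reach several percent to distort the assay materially. An overfilled loop and isocratic pumping at steady room temperature typically give area repeatability of roughly 1% or better, and duplicates would expose larger fluctuations.

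The calculated milligrams per tablet should therefore match the true batch mean within roughly 2%, after allowing for dilution, mean tablet mass and standard purity. A batch on label should give about 9.8–10.2 mg of each drug. Samples sit at the top standard, so a slightly high result involves a negligible extrapolation, although diluting to 8 µg/ml would bracket it.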